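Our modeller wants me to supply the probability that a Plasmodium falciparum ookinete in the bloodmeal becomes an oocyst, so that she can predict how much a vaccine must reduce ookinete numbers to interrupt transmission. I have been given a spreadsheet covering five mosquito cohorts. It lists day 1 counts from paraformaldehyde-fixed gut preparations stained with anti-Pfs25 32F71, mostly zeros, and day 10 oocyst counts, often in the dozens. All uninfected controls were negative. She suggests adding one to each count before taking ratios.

Every oocyst was once an ookinete, so these ratios would give impossible probabilities. Adding one would only disguise a failed denominator. The likely culprit is the fixative, after which 32F71 seems not to recognise ookinetes. Negative controls pass whether or not the antibody works. I will mark those early counts as unusable, and test this explanation by staining fixed and unfixed portions of one positive sample.

We need new cohorts. I will air-dry a known fraction of each bloodmeal homogenate on coated slides, fix it in ice-cold acetone for two minutes, stain, and scale the ookinete count to the whole gut. At 56–62 hours I will count oocysts on siblings' intact, unfixed guts using FITC-32F71 without detergent. For each cohort, conversion is mean early oocysts divided by mean bloodmeal ookinetes, an approximation because one smear time catches only the ookinetes then present.

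Day 10 counts will check detection and later survival. If she also wants an invasion step, I will need Giemsa-stained serial sections at 28–32 hours, since smears carry no positions.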